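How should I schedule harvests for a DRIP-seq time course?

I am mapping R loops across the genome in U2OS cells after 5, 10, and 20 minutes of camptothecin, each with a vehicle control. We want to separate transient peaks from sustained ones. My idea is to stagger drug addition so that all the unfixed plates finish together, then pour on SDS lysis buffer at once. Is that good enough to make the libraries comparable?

Staggering is fine, but have the plates finish together with a washout. Rinse with PBS, give each one 15 minutes in warm drug-free medium at 37°C, and then add SDS/proteinase K.

Sequencing inherits whatever happens in extraction. Camptothecin leaves Top1 attached to a broken strand, and denaturing it there locks in a nick. The likely consequence is that R loops close by come apart before the antibody sees them. Your transient gains could disappear altogether and sustained ones would look weaker, while vehicle plates would be mostly spared. Deeper sequencing cannot restore that material. Washing out lets Top1 seal the strand first.

Include a hybrid-containing spike-in before the pulldown, scale to its recovery, and compare each treatment with its vehicle. Label samples with both times, such as "5-minute pulse, 15-minute recovery."

Support for this interval comes from selected loci, so check it against immediate lysis by qPCR at highly transcribed genes before making libraries. Because peaks may shift during recovery, confirm important timing claims by R-ChIP, crosslinking as each pulse ends.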